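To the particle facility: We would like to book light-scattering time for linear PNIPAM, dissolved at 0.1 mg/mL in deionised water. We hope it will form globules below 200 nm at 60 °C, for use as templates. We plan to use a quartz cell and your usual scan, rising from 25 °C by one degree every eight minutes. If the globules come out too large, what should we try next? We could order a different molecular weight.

Reply: Your globules won't exist until the scan carries the solution through phase separation, and it will do that very gradually. When a new phase appears, the pace of the change often sets how finely it is divided. Probably a gentle approach lets a few early centres collect most of the material, whereas an abrupt one shares it among many.

For free PNIPAM in water, slower passage through 32–35 °C does give bigger globules, and you shouldn't expect them to shrink on standing. You could end up blaming the polymer for a size that our scan produced.

Before ordering anything, change the heating rate. Redissolve the sample at 25 °C and keep its concentration fixed, since that also affects size. We will take it straight to 60 °C at no less than 10 °C/min, log the rate actually reached, and read five times after about 30 seconds. The scan can remain as a separate measurement of the transition temperature, but judge your 200 nm target on the jump, and quote its rate beside the diameter.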